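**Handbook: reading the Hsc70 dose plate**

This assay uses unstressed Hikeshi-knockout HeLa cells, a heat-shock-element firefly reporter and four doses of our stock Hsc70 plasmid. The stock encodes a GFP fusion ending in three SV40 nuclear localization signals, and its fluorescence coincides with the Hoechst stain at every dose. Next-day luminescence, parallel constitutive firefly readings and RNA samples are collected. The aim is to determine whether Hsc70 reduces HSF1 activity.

Luminescence reflects both how fast luciferase is made and how long it stays active. This can mislead when Hsc70 is stranded in the cytoplasm, where it misses HSF1 and may brighten wells by protecting the enzyme. Our fusion has its own import signals and is visibly nuclear, so that problem does not apply. Analyze the plate in the ordinary way.

1. Subtract the reading of untransfected wells, because background obscures decreases at the dim end of the series.
2. Divide reporter light by constitutive firefly light at each dose, to allow for general effects on expression and enzyme activity.
3. Express each ratio relative to the empty-vector control, so that independent transfections can be compared.
4. Plot these values against dose and read a steady decline as reduced HSF1-driven expression, since the chaperone is in the same compartment as its target. No redesign of the construct is needed.
5. Run the usual HSPA1A and DNAJB1 qPCR, to confirm that endogenous genes follow the plasmid reporter. If they also decline, report that Hsc70 represses HSF1 under these conditions.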